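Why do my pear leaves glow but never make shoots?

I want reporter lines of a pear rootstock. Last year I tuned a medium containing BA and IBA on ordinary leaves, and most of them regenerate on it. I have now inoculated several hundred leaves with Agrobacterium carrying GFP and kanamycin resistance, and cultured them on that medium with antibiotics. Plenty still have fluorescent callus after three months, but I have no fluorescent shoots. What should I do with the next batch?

Most people would add more bacteria or more IBA. However, lasting fluorescence shows that DNA delivery works, and no dose of an unsuitable auxin is sure to help. Infected cells under selection may need different hormones from ordinary leaves. Screen again on inoculated leaves, changing the auxin itself as well as its dose.

1. Keep your basal medium and explant type. Use an infection that gives lasting fluorescence with little necrosis, starting around OD600 0.8 with 72 hours of co-cultivation.
2. Cross BA at 1.5, 2.0, 2.5 and 3.0 mg/L with IAA, and separately IBA, at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L. Wider steps could miss the response. Include your present recipe.
3. At success rate p, allow about 3/p explants per treatment for a 95% chance of at least one shoot. That means 150 at 2%. Spread them over at least four plates and several infection batches.
4. Keep each combination from preculture through shoot formation. Do not move explants back to the old medium.
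5. After co-cultivation, wash with timentin and culture with 150 mg/L timentin and 50 mg/L kanamycin, transferring fortnightly. Check that selection suppresses uninoculated leaves.
6. Try two weeks of darkness, then about four of light. Rank media by independent GFP-positive shoots per inoculated explant.
7. Elongate stunted buds on the explant in darkness for about five weeks, then root under selection with 0.05 mg/L NAA. You may lose most of them.
8. Confirm plants by transgene PCR, a negative vir PCR and Southern blotting. Report them separately from buds, expecting about 2% of explants at best.

These doses come from grapevine, where IAA can succeed when IBA fails. The evidence is limited to one cultivar and the mechanism is unknown, so let your own screen decide for pear.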